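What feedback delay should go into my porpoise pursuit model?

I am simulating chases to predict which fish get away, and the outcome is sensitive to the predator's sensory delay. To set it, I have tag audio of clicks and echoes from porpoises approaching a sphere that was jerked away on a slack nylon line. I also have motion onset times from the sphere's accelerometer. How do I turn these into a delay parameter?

First, retime every trial to the moment the sphere's echo range switches from shrinking to growing. Stack the echoes click by click into an echogram, pick the tip of each clear V, and take your delay from there to the click-rate response.

Slack nylon tightens and swivels a sphere before carrying it off, so the sensor can fire roughly 100 ms before the range reverses, with little echo change meanwhile. That rivals the latency itself, and including it would let too many simulated fish escape. Keep the acceleration as a measure of how hard each pull was.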